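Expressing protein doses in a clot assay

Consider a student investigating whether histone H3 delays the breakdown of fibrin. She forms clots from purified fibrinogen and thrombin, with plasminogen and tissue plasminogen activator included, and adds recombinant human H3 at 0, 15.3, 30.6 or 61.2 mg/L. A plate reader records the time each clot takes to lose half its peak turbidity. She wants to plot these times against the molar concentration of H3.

Converting mass to molarity requires knowing which protein supplies the mass. That becomes a problem with arginine-rich calf thymus histone, which is traditionally called H3 but can consist mostly of H4 and H2 variants. This student's protein is recombinant, so no other thymus histones have been carried along, and the ordinary conversion applies. Dividing mg/L by 15.3 kDa gives 0, 1, 2 and 4 µM. She plots lysis time against these values and reports any reproducible delay relative to the matched buffer control as an effect of H3.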